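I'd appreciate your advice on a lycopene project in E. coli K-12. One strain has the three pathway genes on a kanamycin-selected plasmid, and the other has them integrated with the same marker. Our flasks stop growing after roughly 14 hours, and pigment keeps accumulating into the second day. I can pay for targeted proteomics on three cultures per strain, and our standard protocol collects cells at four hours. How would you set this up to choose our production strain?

Collect your samples as each strain enters stationary phase, using its own growth curve to refine that 14-hour estimate. Your cells keep making lycopene after growth, and enzyme levels that agree at four hours may have separated by then. Kanamycin does not prevent plasmid expression from fading, so an early sample could miss the deciding difference.

Keep aeration, antibiotic and pH conditions alike, and compare pathway enzymes as a share of soluble protein. This advice extends limited evidence from clostridia, so check final lycopene titers and choose by those if they disagree.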